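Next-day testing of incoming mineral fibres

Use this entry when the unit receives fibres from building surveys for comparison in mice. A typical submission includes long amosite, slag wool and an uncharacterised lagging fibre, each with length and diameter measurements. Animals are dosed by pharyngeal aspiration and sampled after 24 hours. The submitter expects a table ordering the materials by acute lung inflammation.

1. Assign both lavage mice and histology mice to each material and to vehicle, short-fibre and long-fibre controls. Keep dose and timing identical. Lavage alone can invert the order, perhaps because congested lung gives up few cells.
2. Record fibre number as well as mass, because equal masses can differ severalfold in number.
3. Wash the lavage lungs three times with 0.8 mL of cold saline, and calculate total cells × granulocyte fraction. Log the returned volume, as poor recovery may help explain disagreement.
4. Fill the histology lungs with 10% formalin. Never wash them first, since that removes cells you need to see.
5. Stain 4 μm sections of all lobes with haematoxylin and eosin, because damage is uneven. Grade infiltrates, early granulomas and interstitial thickening on a predefined scale, with labels masked to prevent bias.
6. Enter a rank only where counts and grades agree. Otherwise enter "unresolved" and supply both, since modest counts from severely affected lungs are probably too low. Distrust the lavage order if only histology detects the long control.
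7. Leave counts uncorrected, because evidence for this bias is limited and its size is unknown.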